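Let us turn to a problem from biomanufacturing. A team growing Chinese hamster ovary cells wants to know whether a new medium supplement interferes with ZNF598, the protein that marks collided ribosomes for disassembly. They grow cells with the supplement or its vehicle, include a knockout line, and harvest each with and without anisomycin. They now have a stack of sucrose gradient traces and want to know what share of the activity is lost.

Begin by asking what actually changes when the gene is gone. In ordinary cells, anisomycin shifts material out of polysomes and into both the 60S and 80S peaks. Without ZNF598, all three stay closer to their unstressed levels. That is your readout, and it includes 80S even though a cartoon of splitting shows only free subunits.

You may be drawn to the little shoulders called halfmers, which are messages carrying an extra 40S. Splitting can leave these behind, but human knockout cells still make them under anisomycin. Give an unchanging signal half the weight, and total inhibition reads as 50%. Nor can you rescue it by scaling to the knockout, since you would be dividing by almost nothing. Show halfmers in a separate panel.

Here is the procedure. First, start near 500 nM anisomycin and use a time course to find where vehicle and knockout differ most. Second, collect biological replicates of all three groups, stressed and unstressed. Third, measure polysomes, 60S and 80S as shares of total ribosomal absorbance, handling the shoulders the same way every time. Fourth, subtract each unstressed share from its stressed partner and call that Δ. Do this for the knockout too, because its response may not be zero.

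Fifth, calculate percentage inhibition for each region as 100 × (Δvehicle − Δsupplement)/(Δvehicle − Δknockout). Sixth, average the regions where the control gap clearly exceeds noise. They are views of one redistribution, so expect agreement, and get your uncertainty from the independent cultures.

Now, a supplement might alter translation itself, and fewer loaded ribosomes could look like inhibition. If the unstressed profiles move, assess elongation using harringtonine runoff with puromycin labelling, since peak ratios alone cannot tell you speed. Give the supplement to knockout cells as well, where an effect through ZNF598 should disappear.

Finally, this score is a proposal grounded in one human neuroblastoma line. Confirm that your hamster controls separate in the expected directions before quoting a percentage.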